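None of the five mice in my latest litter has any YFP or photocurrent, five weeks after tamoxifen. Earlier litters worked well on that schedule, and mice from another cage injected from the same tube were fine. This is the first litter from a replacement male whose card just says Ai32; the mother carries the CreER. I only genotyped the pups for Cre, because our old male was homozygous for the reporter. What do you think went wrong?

My bet is that the pups never inherited Ai32, because the new male isn't homozygous. A card saying Ai32 doesn't tell you his genotype, and your Cre PCR would not reveal a missing reporter. The successful mice from the other cage largely clear the tamoxifen, and five weeks is ample for expression.

He could be heterozygous, but the chance of all five pups then missing the allele is only 1 in 32. Take seriously the possibility that he carries no copy at all, perhaps as a wild-type sibling from a heterozygous cross or through a card mix-up.

The quickest test is to genotype him and all five pups for both the Ai32 and wild-type Rosa26 alleles. Leftover DNA from your Cre PCR will do for the pups. Include a known carrier, a wild-type sample and water, and repeat the Cre reaction alongside. Use an assay that detects ChR2 itself if you can, since some generic Rosa26 assays also detect related reporters.

If the pups lack Ai32, more tamoxifen or waiting won't help. Replace the male with a confirmed homozygote. If he is heterozygous, you can use him meanwhile, but with a heterozygous CreER mother only a quarter of the pups will carry both alleles. Check any other litters he has sired before dosing them.

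If the pups do carry Ai32, look next at the repeat Cre result, since contamination could have produced false positives, and confirm the mother's identity and driver. If both alleles are present, suspect missed or failed dosing of that cage. Check the injection record and stain a fixed section with anti-GFP, which detects weak YFP, then redose any remaining animals alongside a known good mouse and wait three to four weeks.

From now on, genotype each incoming breeder before pairing and write the zygosity on the card. If you have a proven homozygous male available, set him up now so that you don't lose another breeding cycle.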